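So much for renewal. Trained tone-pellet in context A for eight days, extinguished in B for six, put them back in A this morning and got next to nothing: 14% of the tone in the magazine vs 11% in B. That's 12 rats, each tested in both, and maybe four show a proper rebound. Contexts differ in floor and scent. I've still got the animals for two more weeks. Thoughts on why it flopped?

My best bet is that A and B weren't distinct enough. Floor and scent can suffice, but odors mingle, especially in shared boxes. Next likeliest is that testing twice diluted the effect, or that averaging hid it, since renewal often lasts only a few trials.

Look first at the opening two trials, subtract pre-tone responding and split by test order. A rebound early on, or mainly in rats tested in A first, points to the test. Check the end of extinction too: if responding rose in both contexts at test, spontaneous recovery may have obscured the difference. See whether your four responders share an order or box, but keep all 12 in the analysis. Some rats show learning by entering sooner or more often without staying longer, so time alone could miss their rebound. Score entries and latency in acquisition and at test too, and report all three measures.

If it's flat throughout, use the fortnight to rerun. Add different wall patterns, lighting and chamber shape, ideally in separate rooms, keeping the tone identical. Give three or four days of reacquisition in A, then about five of extinction in B, with equal time in the other context without tones or pellets. Test the next day with four tones per context, order counterbalanced, and choose your early trial window and measures beforehand.

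You'd need to report that as renewal after retraining, so if the claim depends on first extinction, treat it as the pilot for a fresh cohort.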